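A hasty reader, seeing lifespan change when a worm's gene is silenced under the rab-3 promoter, credits the neurons. But that genetic switch earned its neuronal reputation in young animals. In ageing adults it can also turn on in the intestine, so the effect may come from the gut. Exclusivity is known only for the cases somebody examined.

Now let's try a problem.

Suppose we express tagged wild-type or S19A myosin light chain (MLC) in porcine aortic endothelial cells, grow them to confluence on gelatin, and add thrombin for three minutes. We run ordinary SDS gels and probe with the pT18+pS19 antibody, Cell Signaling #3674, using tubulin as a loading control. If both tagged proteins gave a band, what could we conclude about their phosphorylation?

Notice that one label is identifying something in material unlike that on which it was validated. New material can hold things the label was never asked to reject, and they get counted as the target.

Our antibody corresponds to the promoter, and native lysate to the young worm. There it sees only di-phosphorylated MLC, probably because it depends mainly on pT18, while native MLC with one phosphate mostly carries it at S19. Our ageing intestine is S19A phosphorylated at T18 alone. Trust the label and we report two phosphates where one site is missing.

This antibody does detect that form on blots. Expect bands for wild type and S19A, and none for T18A or T18A/S19A. So blot all four, with and without thrombin, and count phosphates on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Against identically tagged wild type, the S19A signal should run at the one-phosphate position. Validate cell staining separately, because there the same antibody barely sees S19A.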